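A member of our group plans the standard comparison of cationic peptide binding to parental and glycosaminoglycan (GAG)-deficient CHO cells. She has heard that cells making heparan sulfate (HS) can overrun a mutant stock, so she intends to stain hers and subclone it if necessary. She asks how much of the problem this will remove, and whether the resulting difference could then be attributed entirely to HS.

Staining at the very passage used for binding matters most, because a partly positive culture can become mostly positive in a fortnight. She should rest both lines for an hour after trypsinisation, apply anti-HS antibody with a viability dye and a secondary-only control, and examine the cytometry histograms. This finds positive cells whatever their origin. If the parent is positive and the mutant entirely negative, her standard comparison stands. The takeover is known from one pgsB-618 stock, so hers may be fine.

In a mixture, a parent-like fraction f erases that same fraction of the difference in means. A uniformly negative clone removes this dilution for as long as it remains negative, which can be months. Subcloning is a workable remedy, although it has no demonstrated advantage over a verified replacement.

To subclone, she should plate at 0.5–1 cell per well, verify single colonies microscopically, and stain around twenty clones. She should bank a negative and a positive clone early, then measure peptide binding to each on ice by flow cytometry. The estimate of GAG-dependent binding is:

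(positive clone's median − its unstained median) − (negative clone's median − its unstained median).

Lysine-rich peptides should favour the positive clone while still binding somewhat to the negative one.

Cloning does not make this difference specific to HS. The mutation also prevents chondroitin and dermatan sulfate synthesis, which the antibody does not assess, and two clones may have unrelated differences.

Competition offers a usable second line of evidence. Per 100,000 cells, she can add 0.24 nmol peptide together with heparin (0.3–3 µg) or HS (1–3 µg). Either reduces a strong binder's signal, whereas hyaluronan does not, although that comparator differs in size and backbone as well as lacking sulfate. Absent inhibition does not rule out weaker GAG binding.

She should proceed, restain whenever she assays, and report an estimate of GAG-dependent binding without assigning all of it to HS.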